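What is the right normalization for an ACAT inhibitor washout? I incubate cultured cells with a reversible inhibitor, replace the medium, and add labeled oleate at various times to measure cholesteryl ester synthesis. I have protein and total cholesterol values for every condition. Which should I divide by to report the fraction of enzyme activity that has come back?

Neither will give you that fraction. Labeling in intact cells depends on how much ACAT is working and how much cholesterol it can reach. Inhibition rapidly enlarges that nearby pool, even when total cholesterol stays flat. On washout, esterification shoots past vehicle and makes recovery look earlier than it is.

The fix is to control the substrate yourself. At each time, lyse treated and identically washed vehicle cells in buffer with 2.5% CHAPS and 1 M KCl. Dilute one volume into ten volumes of mixed micelles made from 1.8 mM cholesterol, 11.1 mM phosphatidylcholine and 9.3 mM taurocholate. Chill for five minutes, then react with radiolabeled oleoyl-CoA bound to albumin for ten minutes at 37°C. Isolate the cholesteryl ester by extraction and TLC. Subtract the blank, divide by protein, and take the treated-to-vehicle ratio.

You might expect detergent and dilution to erase the inhibition, but with K-604 it persists. Confirm this for your own compound by assaying a dose series harvested without washout, and stay within the linear range for time and protein.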